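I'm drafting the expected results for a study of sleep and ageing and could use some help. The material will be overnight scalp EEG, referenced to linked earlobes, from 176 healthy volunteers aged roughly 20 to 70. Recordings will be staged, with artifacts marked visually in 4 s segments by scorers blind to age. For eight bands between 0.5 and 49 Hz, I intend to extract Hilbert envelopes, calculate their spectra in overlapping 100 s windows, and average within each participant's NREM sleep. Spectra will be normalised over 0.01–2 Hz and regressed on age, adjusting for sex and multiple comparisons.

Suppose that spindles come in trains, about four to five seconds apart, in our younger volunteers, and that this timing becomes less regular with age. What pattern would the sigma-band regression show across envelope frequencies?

I start by converting the spacing to a frequency. Spindles recurring every four to five seconds make the sigma envelope rise and fall at 0.20–0.25 Hz, so younger sleepers should show a broad bump there. Each 100 s window gives about 0.01 Hz resolution, which is ample to see it. As the intervals become more variable, the bump should flatten and its power spread to other frequencies.

I do wonder about breathing, since 12–15 breaths a minute falls in the same range. However, a slow respiratory voltage added to the EEG is removed by sigma filtering before the envelope is taken. To matter, breathing would have to modulate activity at roughly 11–16 Hz, for instance through muscle bursts or snoring, strongly enough to rival spindles and differently with age. In healthy, artifact-screened NREM sleep, spindles dominate sigma amplitude fluctuations, so I expect this contribution to be small. The highest bands offer a useful check, because muscle contamination should be more prominent there.

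I also need to allow for normalisation. Each spectrum has a fixed total, so a share lost at the peak must appear elsewhere. That affects how I read any positive coefficients, but it does not remove the loss at the peak.

I would therefore expect negative age coefficients centred on about 0.20–0.25 Hz, forming a trough roughly spanning 0.15–0.3 Hz when plotted against envelope frequency. On either side, coefficients should return towards zero or become weakly positive as power is redistributed, and some of these may not survive correction. Irregularity alone predicts a flatter peak, with no necessary shift in its centre. For the draft, I would write: "Relative sigma-envelope power near 0.20–0.25 Hz will decline with age, consistent with less regular spindle trains, with smaller relative increases at surrounding frequencies."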